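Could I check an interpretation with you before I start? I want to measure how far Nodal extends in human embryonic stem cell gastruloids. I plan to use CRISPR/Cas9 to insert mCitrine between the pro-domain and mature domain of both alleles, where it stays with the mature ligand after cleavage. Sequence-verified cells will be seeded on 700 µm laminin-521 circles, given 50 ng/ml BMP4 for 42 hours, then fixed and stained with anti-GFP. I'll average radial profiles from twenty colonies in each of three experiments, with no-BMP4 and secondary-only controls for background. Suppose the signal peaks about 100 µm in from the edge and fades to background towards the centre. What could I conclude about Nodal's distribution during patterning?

The first consideration is whether tagged Nodal represents the native protein. With both alleles modified, a serious defect in processing, secretion or signalling would alter the pattern being measured, particularly because Nodal promotes its own expression. However, insertion between the pro-domain and mature domain is an established way to make functional fluorescent TGF-beta family ligands, and it retains cleavage and endogenous regulation. Modest changes in stability or mobility are plausible, but a defect large enough to create a misleading ring is unlikely. Comparing the Brachyury ring with that of parental colonies would be a simple confirmation, since it depends on Nodal signalling.

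The second consideration is what the stain counts. In fixed, permeabilised colonies, anti-GFP detects precursor inside producing cells, retained extracellular ligand and internalised protein. That is suitable for mapping where Nodal is present. It does not measure how far individual molecules travel, because a broad band of producing cells could give the same profile with very little ligand movement.

The supported conclusion is that, after 42 hours of BMP4, tagged Nodal is enriched in a ring about 100 µm inside the edge, or 250 µm from the centre, and falls below detection centrally. This is likely to reflect native Nodal's distribution at that stage. Report the peak position, the width and the point where signal meets background as the extent of detectable protein. Any further claim about travel distance would require locating the source cells, for example with NODAL RNA staining.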